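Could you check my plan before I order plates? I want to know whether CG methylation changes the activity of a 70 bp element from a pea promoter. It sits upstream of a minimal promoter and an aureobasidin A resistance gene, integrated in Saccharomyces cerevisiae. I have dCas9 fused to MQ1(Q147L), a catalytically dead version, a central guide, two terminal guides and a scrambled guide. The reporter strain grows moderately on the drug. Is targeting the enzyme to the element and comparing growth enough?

Growth in this assay reflects the element's activity under whatever methylation the host supplies, plus whatever your enzyme adds. When the host supplies a lot, as an agroinfiltrated Nicotiana benthamiana leaf may, a methyltransferase has little left to do, and you need a demethylase to avoid a false negative. Your reporter is in S. cerevisiae, which has no DNA methylation of its own. A demethylase would have nothing to remove, so go ahead as planned.

Test each guide separately, because editing may be local. Pair each one, and the scrambled guide, with both active and dead MQ1. Grow at least eight independent colonies per combination from equal starting densities, with and without the drug.

Divide the targeting/scrambled growth ratio for the active enzyme by the same ratio for the dead enzyme. A value above one under selection suggests that methylation supports activity, and a value below one suggests repression. Confirm the added methylation by bisulfite sequencing, and check that methylation inhibitors reverse the effect. Yeast lacks plant regulators, so a negative result would leave the question open in pea.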